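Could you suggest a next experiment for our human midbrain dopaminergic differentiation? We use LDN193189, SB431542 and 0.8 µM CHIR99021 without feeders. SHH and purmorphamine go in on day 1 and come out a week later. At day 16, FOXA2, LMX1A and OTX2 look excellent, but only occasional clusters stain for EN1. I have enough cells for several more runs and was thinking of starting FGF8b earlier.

Your three strong markers all become widespread before midbrain identity is complete, so they can look excellent when Hedgehog stimulation has ended too soon for EN1. Changing FGF8 alone may accomplish little.

Keep your present schedule as the control. In a second arm, maintain 2 µM purmorphamine from day 1 through day 16 and change nothing else. If you have spare wells, add an arm that also maintains 100 ng/mL SHH, although this may lift EN1 transcripts without recruiting more cells.

Fix every arm on day 16 and calculate the percentage of all nuclei that stain for EN1 and LMX1A together. Expect any benefit to show there, with your other percentages barely moving. Take forward the arm that leads consistently over at least three differentiations and retains FOXA2 and OTX2.

Exclude hindbrain drift by confirming OTX2 in the EN1-positive cells and low GBX2 and KROX20. Later, look for EN1 and FOXA2 in your TH-positive neurons. The supporting evidence is modest, so if extension does not help your line, revisit CHIR next.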